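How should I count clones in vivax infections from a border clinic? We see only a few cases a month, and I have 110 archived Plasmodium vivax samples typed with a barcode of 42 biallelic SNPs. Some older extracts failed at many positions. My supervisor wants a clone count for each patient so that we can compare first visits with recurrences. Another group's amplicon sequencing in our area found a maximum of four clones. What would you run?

People usually choose THE REAL McCOIL's categorical method and leave maxCOI high to be safe, but that freedom can inflate counts where transmission is low. Even a sample with no heterozygous calls can be assigned ten or more clones. Samples with many gaps or minor-allele calls are most exposed, so your older extracts could create a false difference between visits.

Set maxCOI to 4, as the independent sequencing supports, and keep M0 within it. Then list each sample's missing, heterozygous and homozygous minor-allele fractions beside its estimate, m. Compare observed heterozygosity with the mean of 1 − p^m − (1 − p)^m across called loci, with p as the allele frequency. This assumes unrelated clones, and vivax clones are often related, so treat it as a rough check.

The advice rests on simulations, so repeat your fit with several caps and starting values, watching individual patients. Homozygous samples that shoot upward are artifacts. Samples stuck at four with enough heterozygosity for more mean that your cap needs raising.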